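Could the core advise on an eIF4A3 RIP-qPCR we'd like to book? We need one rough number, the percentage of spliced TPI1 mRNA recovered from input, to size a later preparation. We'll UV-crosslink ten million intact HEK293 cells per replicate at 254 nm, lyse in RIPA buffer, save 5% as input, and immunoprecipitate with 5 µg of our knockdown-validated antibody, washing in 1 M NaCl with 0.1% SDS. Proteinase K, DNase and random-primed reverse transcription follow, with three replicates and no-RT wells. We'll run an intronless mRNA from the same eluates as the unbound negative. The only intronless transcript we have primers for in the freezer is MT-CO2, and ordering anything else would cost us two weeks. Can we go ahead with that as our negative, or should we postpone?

MT-CO2 mRNA is made and translated in the mitochondrial matrix, where it meets neither the spliceosome nor eIF4A3. Because the cells are irradiated intact, it should acquire essentially no crosslinks to the protein. That separation would make it a weak control for a claim that binding depends on splicing, which calls for an intronless transcript that eIF4A3 can reach. Here, however, it only has to show how much unbound RNA comes through the procedure.

Lysis in RIPA releases mitochondrial RNA, so MT-CO2 will be present in the input and exposed to the same beads and antibody as TPI1. It could then associate with free eIF4A3, but that binding would be noncovalent and should not withstand 1 M NaCl with 0.1% SDS. It could also be carried along by crosslinked mitochondrial proteins sticking to the beads, but the washes suppress this too, and any remainder is the kind of background a negative is meant to report. Its high abundance may give an early Ct in the eluate, which is accounted for when each transcript is expressed against its own input. Abundance actually helps by keeping a low background measurable.

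After proteinase K, any surviving mitochondrial DNA could amplify exactly like the cDNA, since it is present in many copies and the primers cannot span a splice junction. The DNase step addresses this, and the planned no-RT wells will show whether it was sufficient. Random priming makes differences in poly(A) tails irrelevant.

Finally, the number wanted comes from TPI1 in the eluate relative to TPI1 in the input, corrected for the 5% fraction. MT-CO2 does not enter that calculation and only indicates whether recovery stands clear of background. A nuclear-encoded intronless mRNA might read somewhat higher, partly through real contacts with eIF4A3 (results on such binding are mixed across laboratories), but it would not change the TPI1 yield or the scale of a later preparation made the same way. Two weeks of waiting would therefore buy nothing this measurement needs.

The core can recommend with high confidence booking the experiment as designed, with MT-CO2 as the negative.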